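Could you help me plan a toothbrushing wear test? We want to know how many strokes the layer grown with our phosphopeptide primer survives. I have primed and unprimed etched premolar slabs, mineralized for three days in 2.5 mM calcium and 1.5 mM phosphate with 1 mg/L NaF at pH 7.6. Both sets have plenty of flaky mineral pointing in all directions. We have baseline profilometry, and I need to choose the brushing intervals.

Flakes like these probably form when a strongly supersaturated buffer precipitates unaided, covering enamel whether or not it is primed. Brushing them would measure the loss of that deposit and could wrongly condemn your primer.

Grow the layer again first. Give new primed and unprimed slabs about six days in artificial saliva, replaced every day, so that surface-guided growth can compete. Formulations vary, so section spare slabs to confirm aligned crystals rooted in primed enamel and little mineral on controls. Then repeat baseline profilometry and brush, doubling the cumulative strokes between measurements.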